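Dear student,

Calipers are meant to tell us how much tumor a mouse carries. In the cheek, though, a small tumor is buried in muscle, and the jaws span both. A respectable reading can come from almost no tumor, and measuring again merely confirms the mistake.

Drink consumed minus urine passed is meant to tell us how much water an athlete has regained. Rich milk drinks can leave water unabsorbed in the gut, and the subtraction counts that as a gain. Picking the highest score may pick no better a drink.

In both, the number can grow without any more of the thing we care about. Keep that in mind for your project.

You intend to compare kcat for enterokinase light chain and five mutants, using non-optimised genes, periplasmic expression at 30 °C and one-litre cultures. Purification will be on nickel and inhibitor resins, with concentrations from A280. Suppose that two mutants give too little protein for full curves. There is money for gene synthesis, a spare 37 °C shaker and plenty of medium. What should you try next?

It is tempting to chase milligrams, but yield is another lumped quantity, and a change that raises it may add mostly unwanted material. Alongside good enzyme you probably collect misfolded molecules, your version of muscle or gut water. They would enlarge the concentration you divide by, so two rescued mutants could look catalytically defective.

For this enzyme, gene version and expression temperature can change apparent kcat three- to fivefold, even after inhibitor resin. Conditions giving more soluble protein often give lower kcat, though no combination is always best.

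So spend the medium. Grow several litres of those two, keeping the gene background, temperature, host and induction unchanged. If you must switch genes or shakers, remake the parent the same way, and compare only within that matched set, using independent preparations.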